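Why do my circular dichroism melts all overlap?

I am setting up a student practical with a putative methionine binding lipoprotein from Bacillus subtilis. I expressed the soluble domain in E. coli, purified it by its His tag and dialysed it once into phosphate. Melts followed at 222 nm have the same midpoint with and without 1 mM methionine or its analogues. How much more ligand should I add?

Raising the concentration is the usual move, but it leaves a possible cause untouched: your protein may already contain methionine from E. coli. Tight ligands rebind and can survive one dialysis. Despite equilibrium predictions, such samples can show no shift at millimolar ligand, then move about 10 °C once emptied.

Dialyse through four buffer changes with brisk stirring, then repeat exactly those melts. Until then, the overlap tells you little. The mechanism is inferred from few cases, so compare your ligand-free melts before and after. A lower midpoint supports removal.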